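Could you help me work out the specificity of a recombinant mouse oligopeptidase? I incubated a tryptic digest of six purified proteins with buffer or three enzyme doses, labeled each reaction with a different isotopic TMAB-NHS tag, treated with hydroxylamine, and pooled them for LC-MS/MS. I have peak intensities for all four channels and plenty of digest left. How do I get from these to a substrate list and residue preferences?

Before ranking anything, remove every peptide containing Cys, Tyr or His, including its unmodified form. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. Each tag is a separate preparation, so the unmodified peak can shrink in one channel without any cleavage. Hydroxylamine does not reverse iodination.

1. Search with TMAB on N-termini and Lys, allowing nontryptic C-termini. Add variable Met oxidation, Tyr/His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da).
2. Verify tag counts, charges and b/y fragments.
3. Apply the exclusion by sequence, even where you find no side product, since these can escape detection. You may lose about half the library.
4. Calculate cleavage as 1 − enzyme intensity / control intensity. At the top dose, call at least 60% good and 20–60% weak, requiring a consistent dose trend. Treat rising products separately.
5. Repeat with tags reassigned, because cleavage follows dose while artifacts follow the tag.

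Report Cys, Tyr and His preferences as untested. Restore those peptides only if identical untreated aliquots, labeled with each tag, give equal channels and negligible side products.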